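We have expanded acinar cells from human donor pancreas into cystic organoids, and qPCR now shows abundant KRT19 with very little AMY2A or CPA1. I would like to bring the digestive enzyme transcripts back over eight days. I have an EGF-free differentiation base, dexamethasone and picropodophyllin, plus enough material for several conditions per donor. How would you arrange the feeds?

The usual choice is to supply differentiation drugs until harvest, but in mouse organoids these two initiate acinar recovery and then obstruct maturation. KRT19 could fall convincingly while the enzymes stay low.

Give 10 µM dexamethasone with 0.2 µM picropodophyllin on days 0 and 2. Exchange all the medium for base without either drug on days 4 and 6, and collect on day 8.

This schedule is untested in human cells, so include base-only and continuously treated wells for every donor. Sample on days 0, 4 and 8, and let AMY2A and CPA1 decide.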